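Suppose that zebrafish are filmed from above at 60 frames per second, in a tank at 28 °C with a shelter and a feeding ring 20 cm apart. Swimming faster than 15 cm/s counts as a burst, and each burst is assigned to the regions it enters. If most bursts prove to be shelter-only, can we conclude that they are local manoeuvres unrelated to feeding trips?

The conclusion concerns entire movements, but the measurement covers only the time spent above a cutoff. Such a cutoff trims away the weaker phases of any event, together with the evidence of where they took place.

A fish might kick hard out of the shelter and then glide and swim slowly to the ring. Only the kick would be scored, and a feeding trip would pass for activity at home. How often this happens in these fish has to be checked.

The conclusion is therefore premature, since a burst's label need not describe the journey around it. Reclassify every burst with about 1 s of track added before and after. That margin is borrowed from rats, so adjust it to the time that the fish's speed takes to return to baseline. Report both classifications, and call the bursts local only if the extended paths also remain near the shelter.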